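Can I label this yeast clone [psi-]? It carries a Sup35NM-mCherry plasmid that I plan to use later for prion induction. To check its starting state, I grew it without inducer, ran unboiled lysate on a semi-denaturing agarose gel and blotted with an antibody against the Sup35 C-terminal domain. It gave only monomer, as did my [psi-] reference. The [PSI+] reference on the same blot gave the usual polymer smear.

Yes, you can. That plasmid causes false negatives when you judge status from its fluorescence, because Sup35NM-mCherry usually looks diffuse even in [PSI+] yeast, probably owing to soluble, glowing cleavage products. Your call comes from an antibody against the cell's own Sup35, so the tag's fluorescence never enters into it. The positive lane shows that your preparation preserved and detected SDS-resistant polymers, and the monomer in your clone's lane shows that protein was loaded. Read the blot in the ordinary way, label the clone [psi-] and proceed with your experiment.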